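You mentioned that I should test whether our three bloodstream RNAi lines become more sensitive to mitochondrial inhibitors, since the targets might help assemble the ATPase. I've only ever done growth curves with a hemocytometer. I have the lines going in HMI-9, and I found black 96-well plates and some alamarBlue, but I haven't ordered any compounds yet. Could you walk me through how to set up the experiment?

Run a 72 hour dose response comparing each line with and without RNAi induction. Order carboxyatractyloside, which blocks the ADP/ATP carrier supplying the ATPase, plus oligomycin for comparison and pentamidine as a killing control. Partial ATPase loss can sensitize cells far more to carboxyatractyloside than to oligomycin, possibly because the remaining enzyme needs ample ATP. Check cost and solubility first, as you may need millimolar doses. FCCP is a useful extra for general sensitivity to depolarization.

- Induce with 1 µg/mL tetracycline for about four days to deplete existing complexes, adjusting from your growth curves, and maintain it throughout. Plate induced and uninduced cells together. Include parentals with and without tetracycline.
- Prepare ten threefold dilutions in HMI-9, 100 µL per well in triplicate, at twice the final concentration. Start oligomycin around 10 µM final, keeping solvent constant and below 0.5%.
- Add 100 µL of log phase cells at 10,000 per mL. Include solvent-only and cell-free controls, and fill the outer wells with sterile PBS.
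- Incubate humidified at 37°C with 5% CO2 for 48 hours, add 20 µL alamarBlue, and read 24 hours later at about 560 nm excitation and 590 nm emission.

Subtract blanks, normalize each condition to its own solvent control, and fit EC50s from three independent experiments. An EC50 drop beyond parental variation supports your hypothesis, though you'd need blue native gels to show an assembly defect and a blot to check for carrier loss.

While the compounds ship, try a plate of different seeding densities and choose one that stays below saturation. Assembly factors may respond differently, so pilot both inhibitors on a known subunit knockdown, such as OSCP, to check the assay and set top doses. If induced cells barely grow, reduce the tetracycline or induce at plating.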